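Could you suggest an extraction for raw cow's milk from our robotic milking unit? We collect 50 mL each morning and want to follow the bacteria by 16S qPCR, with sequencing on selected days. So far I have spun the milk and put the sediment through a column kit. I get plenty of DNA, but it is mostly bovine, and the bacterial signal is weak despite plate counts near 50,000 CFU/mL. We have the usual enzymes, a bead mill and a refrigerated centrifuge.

You need host depletion, and to get the most from it you should add EDTA ahead of your first spin. Untreated milk deposits a casein clot that probably impedes proteinase K. Briefly dispersing it with EDTA later sounds just as good, but expect Ct values nearly two cycles higher, meaning three- to fourfold less signal.

1. Stir 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into 45 mL of uncentrifuged milk.
2. Centrifuge at 4 °C and 13,000 × g for 20 minutes. The sediment should be free of clots. Remove the cream and all except 1 mL of liquid, resuspend, and centrifuge at 16,000 × g for one minute. Keep the cells in 100 µL.
3. Add 880 µL quarter-strength Ringer's solution plus 20 µL of 20 mg/mL proteinase K. Hold at 55 °C for 30 minutes, pellet at 5,000 × g for five minutes, and draw off the supernatant.
4. Destroy exposed bovine DNA using 10 U DNase I in 100 µL of buffer containing magnesium, at 37 °C for 20 minutes. Heat to 85 °C for 10 minutes.
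5. Treat for 30 minutes with lysozyme and mutanolysin, then for 30 with proteinase K. Follow with your bead mill and column, as tough cells need both kinds of lysis.
6. On sequencing days, run about 20 first-round and 10 barcoding cycles. Combine replicate reactions when product is scarce, because heavy cycling distorts abundances.

Your DNA readings will drop to about a tenth, which is intended. Assess the extracts by how far their 16S signal exceeds extraction blanks.

The size of the EDTA benefit is not firmly established, and it may reflect better recovery, better amplification or both. Split a larger morning collection into replicates, test each order, and run template dilutions for inhibition. Then keep the order fixed throughout your series.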